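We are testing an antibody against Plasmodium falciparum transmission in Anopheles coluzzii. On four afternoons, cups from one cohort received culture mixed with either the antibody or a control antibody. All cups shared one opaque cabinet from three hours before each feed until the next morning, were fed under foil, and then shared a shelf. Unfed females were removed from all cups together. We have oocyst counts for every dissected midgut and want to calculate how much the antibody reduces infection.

Start with what produces a count. Within one feed, write the expected number of oocysts in controls as B × Lc, where B reflects the culture and mosquito cohort, and Lc reflects the controls' lighting. For treated mosquitoes, write B × Lt × R, where R is the fraction of oocysts remaining with the antibody.

Dividing gives treated/control = R × Lt/Lc.

The last factor matters when groups experience different lighting around the meal. Darkness raises infection in this species even with matched feeding times and similar meals, so lit treatments against dark controls would exaggerate blocking.

Here, every cup shared the cabinet, the foil covering and the later shelf. Thus Lt equals Lc, the factor cancels, and the ordinary ratio estimates R. No lighting correction or extra experiment is needed.

Calculate efficacy as 100 × (1 − treated/control), once for mean counts and once for prevalence, since prevalence saturates as counts rise. Obtain confidence intervals from negative binomial and binomial models respectively, with antibody fixed and feed and cup random. Report control prevalence and intensity alongside the estimates.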